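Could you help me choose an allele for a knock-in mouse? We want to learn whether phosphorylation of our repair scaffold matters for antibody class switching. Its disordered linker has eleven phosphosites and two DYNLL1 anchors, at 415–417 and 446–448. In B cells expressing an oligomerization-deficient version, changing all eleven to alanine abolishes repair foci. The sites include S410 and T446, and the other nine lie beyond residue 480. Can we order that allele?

Hold the order, because that allele may weaken DYNLL1 binding regardless of phosphorylation. DYNLL1 grips residues upstream of its anchor, so S410A, five positions before one anchor, could add to damage from T446A in the other.

Preserve both anchors, at least five residues upstream of each, and a small downstream margin. Mutate only the nine distant sites. Separately test S410A, T446A and their combination for binding and foci in your oligomerization-deficient background, alongside parent and anchor-disabled controls. If binding and foci fall together, a mouse carrying those substitutions cannot isolate phosphorylation's role.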